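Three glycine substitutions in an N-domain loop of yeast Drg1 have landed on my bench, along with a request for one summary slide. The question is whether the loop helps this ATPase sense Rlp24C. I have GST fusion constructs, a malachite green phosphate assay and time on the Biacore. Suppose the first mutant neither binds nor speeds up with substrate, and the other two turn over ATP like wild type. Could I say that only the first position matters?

That slide could be wrong about all three positions. A Drg1 variant that neither binds nor responds after nucleotide-free purification can do both when purified with ADP, so I might be calling a dispensable contact essential. And a normal basal rate can hide an increase that shows only after ADP purification, so I might be clearing the other two unfairly.

Can I just let the proteins sit briefly in ATP? No, the binding difference is still there after five minutes with 1 mM. Whether that reflects tightly held ADP, misfolding in its absence or carryover into the assay is unresolved, but my work is the same regardless.

The real job is at the purification stage. I have four proteins counting wild type, and each needs one run with no nucleotide and one with 1 mM ADP in the lysis, wash, elution and any later buffers. That makes eight. I'm tempted to repeat only the dead-looking mutant, but its defect might persist both ways while one of the quiet ones changes. All of them go in.

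For malachite green, I'll run every preparation with and without Rlp24C in triplicate. I need at least two biological replicates, so I'll budget for sixteen purifications.

On the Biacore, I'll preincubate with 1 mM ATP and keep 1 mM ATP in the running buffer. I want the dissociation phase as well as association, so that I can tell an unstimulated mutant that never binds from one that gets stuck on substrate.

For the analysis, ADP mutants go against ADP wild type, and nucleotide-free mutants against nucleotide-free wild type. The wild-type binding signal drops with ADP purification, so a shared reference would mislead me. Nothing here tells me which preparation is closer to Drg1 in yeast, so both belong on the slide.

I'll make up the two buffer series on Monday and lay out the slide as two panels, each titled with its purification condition.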